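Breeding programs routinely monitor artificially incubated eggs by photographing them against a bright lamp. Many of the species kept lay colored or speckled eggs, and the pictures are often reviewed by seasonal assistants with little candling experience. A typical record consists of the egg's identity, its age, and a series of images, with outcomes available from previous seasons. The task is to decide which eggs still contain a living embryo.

Judge these eggs by the air-cell boundary, viewed from the blunt end. A crisp, smooth line suggests life, whereas a hazy line or vague cavity suggests death or infertility. The familiar poultry signs, vessels and blood rings, can be masked by shell markings, so insisting on vessels misclassifies living embryos.

Photograph both ends, supply known examples of matching age, and allow an "unreadable" score. Settle uncertain cases from the pointed end, where a well-defined, uniformly dark shadow supports viability. Shadow size is unreliable because decomposed yolk also looks large.

The boundary is indistinct in young eggs, so determine from hatched eggs when it becomes usable. To distinguish death from infertility, search earlier images for a growing shadow with a clear edge.

The approach rests on a single species and facility, and the boundary is unproven as a sole criterion. Test assistants blind on fresh images, measuring their agreement and their success with living and dead embryos separately. An experienced candler should always confirm death before disposal.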